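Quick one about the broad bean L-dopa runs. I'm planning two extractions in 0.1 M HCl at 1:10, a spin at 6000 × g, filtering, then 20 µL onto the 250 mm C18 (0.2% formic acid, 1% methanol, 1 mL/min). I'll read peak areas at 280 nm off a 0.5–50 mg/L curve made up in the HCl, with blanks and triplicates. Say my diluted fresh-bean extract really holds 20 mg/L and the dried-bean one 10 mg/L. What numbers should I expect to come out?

My first thought is whether a curve made in clean acid can be trusted for a bean extract, which also carries sugars, salts and phenolics. Matrix suppression can be large in electrospray mass spectrometry, where compounds compete for ionisation. Here, though, the detector measures absorbance, and L-dopa reaches it in essentially the same mobile phase whether it came from a bean or a standard. To shift the answer by even 10%, something would have to travel with it and substantially alter its chromophore, which I find very unlikely in a diluted acid extract.

Next I wonder about something absorbing underneath the peak, since that would add area. Broad beans contain vicine, convicine and tyrosine, all of which are polar and absorb at 280 nm. An overlap would need to contribute the equivalent of 1–2 mg/L of L-dopa to cause a 10% error, and vicine is abundant enough to do that if unresolved. But a 250 mm C18 with an almost wholly aqueous acidic eluent is a suitable system for separating these compounds, so I would expect neighbouring peaks. A look at peak shape against the standard in the first extract run is enough of a routine check.

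I also consider the injection solvent, because 0.1 M HCl is more acidic than the eluent. At 20 µL any disturbance should be small, the standards experience it too, and the acid protects L-dopa from oxidation.

So I expect about 20 mg/L for the fresh-bean extract and about 10 mg/L for the dried-bean one, within a few percent, with peak areas near 2:1. Both sit comfortably inside your curve. To convert to mg/g, multiply by the dilution factor and the combined volume of both extractions in litres, then divide by the sample mass in grams.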